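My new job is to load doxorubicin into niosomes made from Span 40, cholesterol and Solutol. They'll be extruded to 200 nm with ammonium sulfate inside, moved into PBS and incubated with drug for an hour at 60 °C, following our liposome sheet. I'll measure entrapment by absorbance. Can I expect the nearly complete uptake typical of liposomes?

I'd be applying a treatment strong enough for one material to another, without trying anything milder. Output often peaks at moderate drive, because further forcing damages something the process needs. In zebrafish embryos, one pulse of the vessel-specifying factor Etv2 switches on a vessel marker in muscle, yet four pulses leave almost no such cells, possibly because prolonged exposure kills them.

My forcing is heat, and what I need to preserve is the gradient. Span 60/cholesterol/Solutol niosomes load better at room temperature than at 60 °C, apparently because heat runs that gradient down. For Span 40 this is only a suspicion, but I could get low uptake and wrongly reject the surfactant.

I'll compare both temperatures, sampling at 15, 30 and 60 minutes. At each I'll also try 0.1 M Tris, pH 9.0, outside, which roughly doubles measured entrapment over PBS with Span 60. Some of that uptake needs no gradient, so I'll include vesicles with Tris on both sides.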